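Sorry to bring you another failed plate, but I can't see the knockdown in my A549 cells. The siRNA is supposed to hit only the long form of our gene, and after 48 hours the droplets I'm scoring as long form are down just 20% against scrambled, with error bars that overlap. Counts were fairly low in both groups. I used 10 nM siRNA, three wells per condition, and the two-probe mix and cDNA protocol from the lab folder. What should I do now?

Reanalyse this plate first, as it may be usable. If you're scoring double positives as long form, you may be missing most of it, because random priming or incomplete reverse transcription separates the two targets. Use the total concentration from the long-specific probe, normalised to a reference gene run on the same cDNA.

If counts remain low, load more cDNA, aiming for several hundred positives per sample. If only double positives can identify your isoform, remake the cDNA with a processive enzyme such as SuperScript IV and one gene-specific primer just downstream of the 3′ target, and reverse transcribe the reference separately. This can keep targets linked over nearly 3 kb, but results vary between labs, so check it on RNA of known integrity.

Should knockdown still be around 20%, repeat at 10 and 30 nM alongside a validated positive control siRNA. If that control fails, optimise transfection. If it works, try an assay spanning your cut site, since cleaved fragments can linger, then a second siRNA.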